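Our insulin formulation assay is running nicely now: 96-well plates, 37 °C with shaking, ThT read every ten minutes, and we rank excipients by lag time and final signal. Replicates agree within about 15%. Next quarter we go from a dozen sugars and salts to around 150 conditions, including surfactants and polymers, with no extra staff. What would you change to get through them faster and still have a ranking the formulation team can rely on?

I'd switch to two stages, ranking everything by lag time and then confirming the best by measuring soluble insulin. Drop final signal from the ranking, because surfactants and polymers can change ThT fluorescence without changing the amount of fibril.

Keep your working 96-well format and screen in duplicate, with the copies on separate plates. Allowing for controls, that is about five plates. Prepare excipients in a deep-well master plate, transfer by multichannel and reverse-pipette viscous stocks. Put excipient-free insulin and a known stabiliser on every plate, and express lag relative to that plate's control.

Automate the curve analysis and stop runs at about three times the control lag, provisionally recording flat wells as "longer than the run". With 15% scatter, report tiers and treat differences below about 30% as ties. Move to 384 wells only if reader time is limiting, since the changed agitation needs revalidating.

Before trusting a flat or barely rising curve, spin the sample and measure supernatant insulin by A280 against a matched blank, or by HPLC if the excipient absorbs. A polymer that binds fibrils may hide them from ThT and look like your best stabiliser in every replicate. Adding preformed fibrils to a duplicate well can expose interference, but may miss coating during growth, so rely on the soluble insulin.

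Take the best 15 to 20 through three concentrations and SEC, then test finalists in the real container, both agitated and still. Surfactants protect interfaces, so shaken plates can overstate their benefit in storage.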